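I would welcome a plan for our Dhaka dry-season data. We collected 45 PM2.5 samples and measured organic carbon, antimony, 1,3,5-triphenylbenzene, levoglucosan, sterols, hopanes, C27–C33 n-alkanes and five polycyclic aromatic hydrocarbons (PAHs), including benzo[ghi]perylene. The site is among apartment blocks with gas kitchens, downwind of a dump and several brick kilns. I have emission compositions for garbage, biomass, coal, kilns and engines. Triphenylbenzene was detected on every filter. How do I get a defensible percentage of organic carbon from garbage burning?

The gas kitchens stand out, because you have benzo[ghi]perylene among your markers and no gas profile to help explain it. Gas may account for only a percent or two of organic carbon (OC), but leaving it out can add roughly half to the garbage estimate while the fit looks just as good.

Chemical mass balance represents each concentration as C_i = Σ_j F_ij S_j, where F gives marker per unit OC and S gives source OC. A source inheriting a PAH from gas gains about S_gas × F_gas/F_source, and that ratio of F values can be large. Even well-measured triphenylbenzene (TPB) can be outweighed by the other species.

1. Add natural gas to the base run despite its lack of a distinctive tracer. Assess any other minor source by F_ij S_j/C_i, marker by marker.
2. Keep TPB, PAHs and odd and even alkanes in the fit. Consult the modified pseudo-inverse normalized matrix for their influence on garbage, especially benzo[ghi]perylene, C30 and C32.
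3. Examine collinearity between kilns and biomass. Should kilns have to go, tell readers their carbon may be misassigned or unapportioned.
4. Make a second run differing only in the absence of gas. Compare all sources, since coal can rise too. Weigh local fuel use and residuals alongside R² and χ². Excess modeled TPB suggests inflated garbage, and fuller apportionment of OC does not show greater accuracy.
5. Replace the garbage profile, then separately the biomass profile. Both choices can matter greatly. Include smoldering conditions for the dump, and use stigmastanol as evidence for dung fuel.
6. Check TPB against antimony qualitatively, accepting moderate correlation. Publish your base percentage with its sensitivity range.

The magnitude I mentioned has a narrow evidence base, so use step 4 to find yours instead of applying a correction factor.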